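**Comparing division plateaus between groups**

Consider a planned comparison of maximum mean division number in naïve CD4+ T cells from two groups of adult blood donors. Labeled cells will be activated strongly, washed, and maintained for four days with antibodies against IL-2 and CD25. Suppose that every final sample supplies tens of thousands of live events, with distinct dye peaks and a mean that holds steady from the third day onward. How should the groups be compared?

The comparison can be made directly from these cultures. IL-2 blockade does reduce survival, and this becomes troublesome when late samples are too sparse to reveal a plateau. For strongly activated human naïve cells, the remedy is then to include 31.6 U/mL IL-2 with the antibodies and confirm that division matches blockers-only wells. In the present example, however, late events are abundant and the plateau is already clear. Additional survivors are not needed to locate it.

For each donor and day, obtain the absolute number of live cells in every generation, numbering the undivided peak zero. Divide the count in generation i by 2^i to give the cohort number, C_i. This correction prevents families that divided more often from dominating the average. Mean division number is then Σ(i × C_i)/ΣC_i.

Plot that mean against time and take its plateau as the donor's maximum under IL-2 blockade. Keep the blockers-only protocol for both groups, and compare them using one plateau value per donor.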